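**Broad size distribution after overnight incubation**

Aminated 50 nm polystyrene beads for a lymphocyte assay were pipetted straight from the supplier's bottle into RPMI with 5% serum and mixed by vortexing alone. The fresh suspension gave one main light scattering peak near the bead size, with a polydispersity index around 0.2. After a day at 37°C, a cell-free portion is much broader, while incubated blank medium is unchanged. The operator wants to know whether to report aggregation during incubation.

A hasty report quoting only the starting size would wrongly imply that the cells encountered single beads throughout. The operator's reading is right, and the change should be reported as aggregation during incubation.

**Cause:** When aminated beads look clumped immediately after sonication in serum-containing medium, the treatment itself may be responsible, and an unsonicated aliquot is needed. These beads were only vortexed and started well dispersed. That explanation therefore does not apply, and comparing mixing methods would add nothing. Gradual clustering can occur even after gentle preparation.

**Action:** Keep vortexing, and make the suspension immediately before dosing. Report the initial and final distributions with the medium, temperature and elapsed time. Allow for altered delivery and uptake when interpreting late responses, since these may reflect clustering as well as surface chemistry.

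**Limits:** Light scattering gives disproportionate weight to larger objects, so use electron microscopy if you need to judge how many beads remain single. Drift rates are not well established across products and media. Measure intermediate times if the onset matters to your assay.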